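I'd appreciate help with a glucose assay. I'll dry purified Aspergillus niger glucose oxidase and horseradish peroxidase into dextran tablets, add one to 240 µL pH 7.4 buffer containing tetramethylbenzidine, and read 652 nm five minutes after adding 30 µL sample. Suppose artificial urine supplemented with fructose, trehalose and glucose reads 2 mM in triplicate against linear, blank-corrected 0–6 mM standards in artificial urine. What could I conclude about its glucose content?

You could conclude that the sample contains about 2 mM glucose, or roughly 36 mg/dL.

The natural question is whether fructose or trehalose contributed to the blue colour. To do so, they would have to generate hydrogen peroxide at a rate comparable to glucose. Aspergillus niger glucose oxidase is highly selective for beta-D-glucose, and its activity on these two sugars is negligible. Trehalose does contain two glucose units, but their anomeric carbons are tied up in the linkage, and it will not hydrolyse appreciably in five minutes at pH 7.4. Purified enzymes and artificial urine offer no meaningful source of trehalase to release them.

Your reading also falls well within the linear range, and the standards share the sample's matrix, so blank correction and calibration account for the tablet background and the effects of the artificial urine. Because standards and sample undergo the same ninefold dilution, no further dilution factor is needed. Report 2 mM glucose in the original sample, with the spread of your triplicates.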